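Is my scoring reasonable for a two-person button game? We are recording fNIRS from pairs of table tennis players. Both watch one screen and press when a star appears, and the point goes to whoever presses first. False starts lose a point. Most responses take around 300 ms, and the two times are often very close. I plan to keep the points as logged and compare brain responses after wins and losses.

A hasty review would flag those fast, similar times as false cooperation and prescribe a speed penalty, which would punish exactly what your players are meant to do.

That concern belongs to games in which partners try to press simultaneously and share a win when their gap is below (RT1 + RT2)/8. Independent quick reactions often satisfy that rule, so wins exaggerate coordination. There, you would smoothly tighten the margin for quick presses and tell players that speed makes things harder, without disclosing the formula or breakpoint.

Your point goes to whoever presses first. Speed is the intended skill, and a win makes no claim about coordination. Keep the logged scores, handle false starts separately, and run your comparison of wins and losses. Consider including response time in the model, since a player's winning presses will tend to be faster.

Reports on how people play these games are mixed, so look at your own response time distributions. With finishes this close, also confirm that both buttons have the same input delay.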